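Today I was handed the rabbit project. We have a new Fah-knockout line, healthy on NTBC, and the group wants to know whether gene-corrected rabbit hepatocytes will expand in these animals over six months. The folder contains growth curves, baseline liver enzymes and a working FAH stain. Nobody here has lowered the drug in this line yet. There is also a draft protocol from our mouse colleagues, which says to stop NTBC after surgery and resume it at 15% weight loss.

I will recommend calibrating a fixed NTBC cycle in untransplanted rabbits before we use any cells. The draft assumes that weight warns us in time. That holds in mice, but in Fah-deficient rats weight follows ALT and AST poorly, and withdrawal kills in roughly ten days. I don't know which our rabbits resemble.

My template is the rat regimen. Rats are maintained on 5 mg/L and get retrorsine, 30 mg/kg intraperitoneally, two weeks before receiving 2.5 million cells through the portal vein. From one week before surgery, they alternate 7 days at 0.2 mg/L with 4 days at 5 mg/L. Its evidence is slim and doesn't isolate the benefit of timing, and I can't assume any of those amounts suit rabbits.

First, I'll use small groups to find a reduced dose that produces substantial injury while prolonging survival. I'll record weights alongside enzymes to see whether they move together.

Second, I'll find the longest injury phase they tolerate over repeated cycles, using survival, enzymes and fibrosis. This deserves the most care. A low dose without breaks still kills rats, and stretching seven days to nine can lose about half of them.

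Third, I'll check by Ki67 that cycling drives host proliferation, which is around 3% of hepatocytes in rats. With our vet, I'll establish whether retrorsine safely suppresses it in rabbits, and what cell dose is suitable.

Then we can block host proliferation, start cycling ahead of surgery, infuse the cells and keep cycling to the end. The technicians will get a date for every water change. They can rescue early or apply humane endpoints for weight loss or illness, but a lively rabbit never gets extra injury days.

Finally, albumin won't distinguish rabbit donor from rabbit host, so I'll measure the FAH-positive fraction of whole sections from three lobes.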